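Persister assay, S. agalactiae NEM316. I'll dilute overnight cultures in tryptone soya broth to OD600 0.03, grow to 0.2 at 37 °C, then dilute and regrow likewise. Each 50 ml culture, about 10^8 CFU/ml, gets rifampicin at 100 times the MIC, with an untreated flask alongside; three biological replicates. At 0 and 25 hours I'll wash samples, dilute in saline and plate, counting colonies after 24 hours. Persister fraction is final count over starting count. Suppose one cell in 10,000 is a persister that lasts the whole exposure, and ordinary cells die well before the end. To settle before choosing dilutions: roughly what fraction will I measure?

Persisters alone would leave about 10^4 CFU/ml, a fraction of 10^-4. Could heritable survivors add to that? Mutants that merely die slowly would be too rare to matter in one exposure, but mutants that grow in the drug are another matter. A single rpoB substitution can confer rifampicin resistance well beyond 100 times the MIC, and such mutants typically occur at roughly 10^-8 to 10^-7. Each flask holds 5 × 10^9 cells, so it should already contain roughly 50 to 500 of them. The two regrowth steps transfer far too many cells to exclude them.

Starting at 1 to 10 per ml, they need only 10 to 13 doublings to equal the persisters, and about 27 to 30 to reach 10^9 per ml. At roughly 40 to 50 minutes per doubling, they should overtake the persisters in around ten hours and approach saturation by 25. Washing will not remove them, and all three replicates should be affected.

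I should therefore switch to a bactericidal drug without easy single-step resistance, such as penicillin. If rifampicin is essential, I should sample over the first few hours and plate with and without it to subtract resistant colonies.

As planned, I expect regrowth and a measured fraction of roughly 1 or more, reflecting resistant mutants instead of the 10^-4 persisters. The final sample would need dilutions out to about 10^-7.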